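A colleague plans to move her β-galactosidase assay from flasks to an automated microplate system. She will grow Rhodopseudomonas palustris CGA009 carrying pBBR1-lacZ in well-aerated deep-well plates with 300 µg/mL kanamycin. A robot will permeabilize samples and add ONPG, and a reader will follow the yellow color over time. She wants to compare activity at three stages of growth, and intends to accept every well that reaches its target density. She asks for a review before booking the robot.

Rebuild the plasmid with a gentamicin marker and grow the cultures in 300 µg/mL gentamicin sulfate. In aerobic CGA009, kanamycin leaves pBBR1-lacZ at less than one copy per chromosome while the cells go on growing. Her acceptance rule would pass those wells, and the reader would precisely measure activity diluted by cells with no plasmid. Gentamicin gives this construct several to tens of copies and severalfold more signal. Extra wells cannot make up that difference.

A pilot with pBBR1-mRFP would not settle the matter, because that plasmid is maintained equally well with both antibiotics. Timing how fast a drug stops wild type would not settle it either, and is useful only for excluding drugs that fail outright.

After the rebuild, she should confirm the setup as follows.

1. Grow three independent transformants in the actual plates, with the planned shaking, through the last sampling time. Maintenance has to last as long as the experiment does.
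2. Include wild type without antibiotic and gentamicin-marked pBBR1-mRFP under selection. These supply a negative control and a well-maintained reference.
3. Extract total DNA and quantify the resistance marker and chromosomal dxs by qPCR against standard curves. Divide marker copies by dxs copies for each clone.
4. Assay β-galactosidase in the same cultures, dividing the initial rate of color formation by cell density and sample volume.
5. Look for several copies and consistent activity in every clone. Any ratio below one shows poor maintenance without identifying the reason. If that persists on retesting with gentamicin, integration into the native plasmid pRPA is an option to try.
6. Repeat the check when she revives frozen stocks.

The sampling schedule and the robot protocol can stay as they are. She should order the gentamicin construct now and book the full run once its three clones pass.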